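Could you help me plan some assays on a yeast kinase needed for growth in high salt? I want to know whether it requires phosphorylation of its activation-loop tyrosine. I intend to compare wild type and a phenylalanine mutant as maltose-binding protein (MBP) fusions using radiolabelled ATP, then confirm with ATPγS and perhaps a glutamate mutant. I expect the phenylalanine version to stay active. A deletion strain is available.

Put your confirmation effort into a second fusion and a rescue of that deletion strain. In the plant kinase SnRK2.6, the Y182F loop mutant can appear active with MBP but nearly inactive with glutathione S-transferase (GST), although wild type works with either. It also fails to rescue plants. Changing to ATPγS merely repeats each construct's answer. The tag is not established as the cause, and the known case is in Arabidopsis, but it is good reason to check your yeast enzyme.

Begin by building and sequencing wild type, the phenylalanine mutant and a kinase-dead control with each tag. Assay equal molar amounts of all six over a short time course, resolve them on one gel, and repeat from new cultures.

Next, take slopes from the linear range. Within each tag, subtract the kinase-dead slope from the other two and divide the corrected mutant slope by the corrected wild-type slope. Do this once for the kinase band and once for the substrate band.

Report the ratio if the tags agree within batch variation. If they consistently disagree, call the effect construct-dependent and regard the mutant as impaired in the meantime. Cleaving the tags and reassaying is the first thing to try, although differences in folding may remain.

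Then express mutant and wild type from the native promoter in the deletion strain, confirm similar protein levels, and compare growth in high salt beside an empty-vector control. A failure to rescue could reflect either catalysis or regulation.

Leave out the glutamate mutant as a deciding test, since acidic replacements can destroy activity even where phenylalanine is tolerated. Likewise, an anti-phosphotyrosine blot can detect phosphorylation without showing that it is needed. Call the tyrosine dispensable only once the phenylalanine mutant restores growth.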